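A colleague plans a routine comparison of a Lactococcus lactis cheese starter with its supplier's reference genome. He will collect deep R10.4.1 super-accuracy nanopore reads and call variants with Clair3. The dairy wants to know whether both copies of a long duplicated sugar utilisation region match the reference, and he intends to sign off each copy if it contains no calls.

The sign-off needs positive evidence. In a long, variant-dense E. coli repeat pair, Clair3 misses real SNPs with equally good reads, so an empty call list cannot certify this duplication.

He should count bases using only primary alignments extending well into each copy's unique flanks. If ample reads cover the whole copy and match as uniformly as in nearby single-copy sequence, he can sign. If they disagree, stay mixed or are scarce, he should try Medaka, which recovers the E. coli variants, or assemble across both flanks, listing the copy as unresolved until settled.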